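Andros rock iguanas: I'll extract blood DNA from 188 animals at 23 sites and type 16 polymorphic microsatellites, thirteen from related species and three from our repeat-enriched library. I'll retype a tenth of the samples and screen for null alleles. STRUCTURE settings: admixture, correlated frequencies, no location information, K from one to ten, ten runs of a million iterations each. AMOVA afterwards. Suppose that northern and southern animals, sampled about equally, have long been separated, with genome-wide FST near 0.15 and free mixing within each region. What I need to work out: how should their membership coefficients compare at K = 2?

Let's start with how much information we have. STRUCTURE looks for groups within which Hardy-Weinberg and linkage equilibrium hold, and our two freely mixing regions fit that model. An FST of 0.15, with 16 polymorphic microsatellites and about 94 animals per region, gives a strong signal without location information.

Could linked markers make us count the same evidence twice? Some of our 16 may share a chromosome, but they would need to be close enough to stay associated within each region, and recombination removes such associations at all but short distances. Even one tight pair would leave about 15 independent loci, making us slightly overconfident without changing the split. Borrowed primers might also give null alleles, but we are screening for them, and a few affected loci would hardly erase this much differentiation.

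So at K = 2 we should see northern animals assigned strongly to one cluster and southern animals to the other, with own-cluster coefficients typically around 0.9 or higher, as a rough estimate. Sites within a region should look alike. A few animals may be more intermediate by chance, which needn't mean mixed ancestry. Cluster labels can swap between runs, so we align them before averaging.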